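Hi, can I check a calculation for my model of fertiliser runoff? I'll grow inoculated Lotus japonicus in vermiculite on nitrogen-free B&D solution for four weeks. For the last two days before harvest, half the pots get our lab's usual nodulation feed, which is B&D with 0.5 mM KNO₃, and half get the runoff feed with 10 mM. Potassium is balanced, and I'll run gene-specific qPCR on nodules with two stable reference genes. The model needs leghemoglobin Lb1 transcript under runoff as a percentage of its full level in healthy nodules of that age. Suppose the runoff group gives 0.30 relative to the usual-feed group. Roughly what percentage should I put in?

A relative expression value converts directly to a percentage of the full level only when the calibrator is itself at that level. The measured ratio here compares 10 mM nitrate with 0.5 mM nitrate. Reading 0.30 as 30% therefore assumes that two days of the usual feed leave Lb1 transcript unchanged.

Low nitrate feeds are used because they support young plants while still permitting good nodulation. That justification concerns nodule formation and growth under a continuous supply. These plants instead spend four weeks without nitrate and then meet it for the first time, and the readout is a transcript that can fall well before nodule number or colour changes. Nitrate signalling operates at submillimolar concentrations, and leghemoglobin expression is nitrate sensitive. The usual-feed group is thus a low-dose treatment whose Lb1 may already be reduced.

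The other possible distortions are adequately handled. Balanced potassium removes the counter-ion difference, gene-specific primers separate Lb1 from its close paralogues, and two stable references support normalisation. A common harvest matches nodule age. None of these, however, establishes where the calibrator sits relative to untreated nodules.

The required percentage is 30 multiplied by the fraction of full expression retained on usual feed. Complete retention gives 30%, two-thirds gives 20%, and one-half gives 15%. The two planned groups cannot supply that fraction, whereas pots left on the original solution provide the correct denominator directly.

Keep some pots on nitrogen-free B&D through the same harvest, and enter 100 times the runoff expression divided by theirs. Expect roughly 20%, although that is only a provisional guess. Repression by 0.5 mM nitrate is an unproven risk here, but it is plausible enough that 30% should be regarded as the likely upper limit.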